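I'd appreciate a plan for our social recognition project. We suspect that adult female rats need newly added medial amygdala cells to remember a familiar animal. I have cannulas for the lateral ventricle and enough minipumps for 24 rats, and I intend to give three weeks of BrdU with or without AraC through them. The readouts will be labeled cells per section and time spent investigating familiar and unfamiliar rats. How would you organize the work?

Drugs infused into a rat's ventricle work nearby but largely miss the medial amygdala. Expect sparse or absent BrdU labeling there, and little change in cell addition with AraC. Intact recognition would therefore tell you nothing about whether those cells are needed.

Spend your first few pumps on establishing knockdown. Infuse AraC or vehicle for three weeks, at the dose and age you intend to use. Give both groups BrdU by daily intraperitoneal injection throughout, choosing the lowest dose in the customary 50–200 mg/kg range that yields dependable counts without affecting growth.

Then count the medial amygdala alongside a periventricular positive control. In each, knockdown is 1 − (mean AraC count ÷ mean vehicle count). No drop in either sends you back to the pumps, dose and number of animals. A drop confined to the control is the outcome to expect, and your next attempt should then be local infusion, verified by the same counts. Commit the remaining rats only to a regimen that lowers the amygdala count.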